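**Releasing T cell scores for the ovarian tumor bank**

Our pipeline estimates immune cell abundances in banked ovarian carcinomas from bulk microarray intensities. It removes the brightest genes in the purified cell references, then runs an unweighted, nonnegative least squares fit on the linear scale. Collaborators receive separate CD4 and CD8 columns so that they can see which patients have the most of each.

1. Correlate the columns before interpreting or merging them. Pearson r ≤ -0.3 suggests that extreme tumor genes, missed by reference filtering, are dominating squared error and shifting signal between subsets.
2. If flagged, list every tumor's brightest remaining signature gene, since these are the likeliest culprits.
3. Exclude the whole list from all tumors and references to keep fits comparable.
4. Refit and repeat until r exceeds -0.3, because further outliers may remain. Merge only if this fails or exhausts subset markers.
5. Record exclusions and both correlations, and compare with staining, since this heuristic cannot establish accuracy.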